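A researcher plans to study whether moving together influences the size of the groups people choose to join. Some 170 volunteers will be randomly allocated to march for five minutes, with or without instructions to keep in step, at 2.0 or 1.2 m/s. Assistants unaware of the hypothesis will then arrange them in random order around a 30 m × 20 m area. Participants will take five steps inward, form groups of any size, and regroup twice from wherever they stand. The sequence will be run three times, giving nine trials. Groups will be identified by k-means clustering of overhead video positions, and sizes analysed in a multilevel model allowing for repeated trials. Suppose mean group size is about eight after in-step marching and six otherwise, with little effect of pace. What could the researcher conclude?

One thing to consider is whether in-step marchers simply stand closer together, making their groups look larger on video. Standing closer within a group would make clusters easier to separate without adding members, and shrinking the whole arrangement uniformly leaves k-means assignments unchanged. The trouble would have to come from distinct groups standing so close that they get merged.

If each condition has about 43 people, means of six and eight correspond to roughly seven groups and five. You would therefore need about two false mergers per trial, mainly in the in-step conditions. Even after five steps inward, there are roughly 300 square metres available, enough for several metres between groups whose members stand about a metre apart. People deliberately forming groups also tend to make the boundaries obvious, and the random repositioning removes proximity inherited from the march. That much merging seems unlikely.

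Mean size is the number of people divided by k, so k must be chosen from each trial's positions by the same rule. With well-separated groups this should be straightforward, and comparing a few frames with counts by eye would confirm it.

You could reasonably conclude that instructions to march in step led people to form larger groups in this setting, by about two members or a third, with little evidence that pace mattered over this range. The confidence you attach should reflect the number of independent marching sessions, as the nine trials reuse the same people. The result concerns grouping behaviour, and whether greater liking or bonding drives it is a further question.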